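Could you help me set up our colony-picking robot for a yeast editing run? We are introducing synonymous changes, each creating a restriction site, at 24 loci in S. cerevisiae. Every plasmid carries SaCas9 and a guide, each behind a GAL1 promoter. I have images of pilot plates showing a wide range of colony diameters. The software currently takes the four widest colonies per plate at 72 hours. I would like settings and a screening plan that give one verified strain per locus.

The most important change is to make the robot select small colonies. Your plasmids contain the GAL1 promoter twice, and recombination between the copies tends to give fast-growing, poorly edited transformants. The likely reason is that they retain the marker but lose the ability to cut. Making SaCas9 and repairing DNA hold the other cells back, even with synonymous edits. Ranking by greatest diameter would load your plates with failures.

1. Inspect every plasmid map. Apply the size filter only where both GAL1 copies are present. A backbone with just one also yields a spread of diameters, but that is no basis for preferring either end.
2. Spread cells thinly on selective galactose agar, so that neighbors do not limit growth. Move picking to four or five days at 30°C.
3. Set a diameter window around the small class, with an upper limit that excludes the large class. Keep the separation filter strict, and save each diameter with its destination well before any regrowth.
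4. Begin with one or two loci, collecting twelve small colonies and several large ones from each. Support for this rule is limited to a few related vectors, and this will show how much it helps with your backbone.
5. Amplify each target using primers outside the donor arms, digest for the new site, and send only clean positives for sequencing. Diameter cannot replace genotyping.
6. Use the edited fraction among small colonies, p, to set the pick count to ln(0.05)/ln(1 − p), rounded up. A p of 0.25 would call for eleven. That gives a 95% chance per locus, and guides differ, so keep the source plates for repicking.
7. Let verified strains lose the plasmid, then compare their growth with the starting strain. Investigate any lasting defect as a possible petite mutation or damaging edit.

If you include no-donor plates, do not have the software fail a guide merely because large colonies appear there. They may carry recombined plasmids.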